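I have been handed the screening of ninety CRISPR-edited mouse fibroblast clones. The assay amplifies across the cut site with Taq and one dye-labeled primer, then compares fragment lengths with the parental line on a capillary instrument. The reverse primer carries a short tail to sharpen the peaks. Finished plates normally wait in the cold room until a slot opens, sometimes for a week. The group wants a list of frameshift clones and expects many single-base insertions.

The wait worries me most. Ordinary A-tailed product runs at N, but leftover Taq can attach another untemplated base even in the cold. That N+1 product would look exactly like the insertion we want. A susceptible amplicon could show a side peak about a quarter as tall as N after several cold days, and could shift entirely after a few warm ones. I might pick an unedited clone as a knockout.

First, I will book the instrument so that I can run parental product and a few clones immediately. I need those fresh sizes because a complete shift leaves no doublet to warn me.

Second, and above all, every remaining reaction gets three volumes of formamide when cycling ends. Freezing at −20°C or adding EDTA to about 3 mM would also serve. Adding formamide and heating on injection day is too late, since neither removes a base.

Third, I will use the least Taq and shortest final extension that clear the untailed N−1 peak, as both also drive the second addition.

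Fourth, I will look at the unlabeled primer's 5′ end. G or A there favors the addition most, C less and T least, though that alone predicts little. The tail is also a suspect, so I will try a version without it.

Fifth, I will keep untreated and stabilized parental aliquots for a week, then calculate H(N+1)/[H(N) + H(N+1)] from the peak heights. A rise confined to the untreated aliquot points to active enzyme, and persistence after fresh denaturation argues against folding. I need this check because my expectations come from limited STR evidence, with the mechanism inferred rather than sequenced, and some master mixes show no shift.

Finally, wherever stored product has moved, I will use its fresh trace or amplify the clone again before listing it.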